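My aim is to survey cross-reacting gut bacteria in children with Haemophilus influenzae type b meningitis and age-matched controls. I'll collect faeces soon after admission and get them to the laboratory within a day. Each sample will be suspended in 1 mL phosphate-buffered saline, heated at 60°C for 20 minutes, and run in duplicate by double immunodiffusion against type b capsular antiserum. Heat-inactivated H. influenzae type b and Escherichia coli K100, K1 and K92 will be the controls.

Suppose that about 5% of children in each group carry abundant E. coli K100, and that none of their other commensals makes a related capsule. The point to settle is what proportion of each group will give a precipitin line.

Capsular immunodiffusion was developed with cultured organisms and their extracts, where the antigen is concentrated and its source is known. Faeces guarantees neither. The type b polysaccharide and its K100 counterpart should survive your heating, but a line identifies an antigen rather than the organism that made it.

That makes me consider whether your patients' own H. influenzae could contribute. It is a fastidious respiratory organism, poorly suited to competing in the bowel, so substantial intestinal colonisation is unlikely. Capsule could still arrive in swallowed secretions or in urine contaminating a nappy. However, a visible line needs roughly micrograms per millilitre, whereas antigen in patients' body fluids is more often at nanograms to hundreds of nanograms per millilitre, before dilution in stool and buffer. An occasional child with a very heavy antigen load might register, but it is unlikely that most would. This would be a much greater concern with latex agglutination or ELISA.

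The same insensitivity could make you miss K100. Abundant carriage, at roughly a hundred million to a billion organisms per gram, could supply enough capsule, but without a large margin. Your pure-culture controls will not establish that margin, so keep the suspensions thick and check a negative stool spiked with a realistic amount of K100. Collect before or as soon as possible after antibiotics, and avoid urine contamination.

I would expect a line in about 5% of each group, or somewhat fewer if some carriers fall below detection, with no large excess among the meningitis cases. The type b and K100 controls should react, while K1 and K92 should not. Keep an unheated portion of each sample so that you can confirm positives by recovering cross-reacting E. coli, particularly before interpreting any small excess in the patients.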